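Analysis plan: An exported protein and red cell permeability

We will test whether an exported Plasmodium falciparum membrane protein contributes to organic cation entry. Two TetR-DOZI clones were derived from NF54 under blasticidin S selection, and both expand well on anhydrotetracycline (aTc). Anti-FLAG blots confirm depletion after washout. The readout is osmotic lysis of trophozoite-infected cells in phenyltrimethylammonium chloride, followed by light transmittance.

The reference for every culture will be unmodified NF54. Clones on aTc may be impaired despite their growth, and using them as the reference would cancel that impairment and understate the protein's possible role.

After about four weeks without blasticidin S, which can itself suppress permeability, both clones will be assayed alongside stage-matched NF54, all with and without aTc. Permeability, P, will be the reciprocal of the lysis half-time.

We will first estimate B = P(clone, +aTc)/P(NF54, +aTc), followed by W = P(clone, −aTc)/P(clone, +aTc). If NF54 is unaffected by aTc, their product will represent the proportion of normal permeability retained. All three estimates will carry confidence intervals.

We will interpret W alone only if B is close to one. A low B with W near one will be reported as baseline impairment with no detectable additional loss, leaving the requirement for normal abundance open. That outcome will trigger a native-antibody blot against NF54, a tag-only control and aTc titration. Any flat withdrawal result will be followed by a knockout.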